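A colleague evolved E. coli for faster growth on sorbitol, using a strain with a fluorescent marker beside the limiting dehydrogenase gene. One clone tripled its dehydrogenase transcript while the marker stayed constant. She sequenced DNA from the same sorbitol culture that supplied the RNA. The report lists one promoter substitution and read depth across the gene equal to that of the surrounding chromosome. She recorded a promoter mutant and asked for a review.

Most people would first credit the promoter substitution, and here that is right. Doubt arises when a constant marker is the only evidence for single copy, since selection can enrich duplications that exclude the marker, even without flanking repeats. Her read depth measures the selected gene itself, in the very culture that showed higher expression, and it reveals no extra copies. Adding qPCR is unnecessary. She should proceed with the usual confirmation by putting the substitution into the ancestor and comparing transcript levels under matched conditions.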